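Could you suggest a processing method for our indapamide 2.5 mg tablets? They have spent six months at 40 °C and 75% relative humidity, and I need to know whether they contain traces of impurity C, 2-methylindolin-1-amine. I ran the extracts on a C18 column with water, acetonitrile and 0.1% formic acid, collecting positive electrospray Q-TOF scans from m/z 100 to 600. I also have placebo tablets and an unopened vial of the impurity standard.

Make m/z 147.0917 your main trace. Impurity C oxidises easily and can show up largely as [M+H−2H]⁺, so relying on the calculated [M+H]⁺ at 149.1073 invites a false negative.

1. Pull out the two masses individually at about ±0.003 Da. The higher one is only supporting evidence and may vanish at low levels.

2. Make up your standard just before use and acquire full scans at low collision energy, both neat and in placebo extract. My recommendation has limited backing, so switch ions if 149.1073 consistently gives you better signal-to-noise in the placebo.

3. Accept only peaks at the standard's retention time. Storage could produce 2-methylindol-1-amine, which also gives exactly 147.0917, so run that too if you can. Superimposable 147 and 149 peaks suggest oxidation downstream of the column, whereas an additional peak suggests a separate compound.

4. Scatter low and high spikes through the sequence, alongside solvent standards, to check that response and ion ratio stay constant.

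5. If nothing appears, try 145.0760 for further oxidation and 233.9633 in negative mode for the partner acid. Weigh these against any fall in assay before excluding hydrolysis.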